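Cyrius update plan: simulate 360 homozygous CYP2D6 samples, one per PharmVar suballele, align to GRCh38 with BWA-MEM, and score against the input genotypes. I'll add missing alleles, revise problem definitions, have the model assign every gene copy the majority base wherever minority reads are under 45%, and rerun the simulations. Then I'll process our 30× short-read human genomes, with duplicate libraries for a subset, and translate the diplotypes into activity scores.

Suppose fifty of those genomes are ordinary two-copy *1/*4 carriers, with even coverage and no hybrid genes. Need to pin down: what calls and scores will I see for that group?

Imagine that the simulations score perfectly and the real calls are still wrong. The fault would lie in something the simulations lack, and yours contain no heterozygotes. Revised definitions could overfit, but that is unlikely by itself to disrupt alleles as well characterised as *1 and *4. The 45% rule is the larger risk, because it only cleans up noise in homozygotes, whereas in heterozygotes it can erase a real allele.

At 30×, a heterozygous site has about 30 reads, and its allele fraction varies around 50% with a standard deviation of about nine percentage points, even with even coverage. Only splits of 14:16, 15:15 and 16:14 survive your rule, and together they occur about 42% of the time. The other 58% become homozygous, about equally in each direction.

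Considering only the splice variant that defines *4, roughly 21 of your fifty would remain *1/*4, with the correct activity score of 1. Roughly 14 or 15 would look like *1/*1, scoring 2, and as many like *4/*4, scoring 0. However, *4 usually carries other variants, including 100C>T and 4181G>C, and distant sites will collapse largely independently. All three would stay heterozygous in only about 7% of samples. Duplicate libraries would often disagree, exposing the problem without fixing it.

Expect a minority of correct *1/*4 calls, about twenty at best and probably fewer. The rest will be no-calls or wrong diplotypes, such as *1/*1, *4/*4, *1/*10 or *4/*10, with scores scattered from 0 to 2 or missing. The exact mix depends on how Cyrius handles inconsistent variant combinations. All fifty should be intermediate metabolisers scoring 1. Before running them, replace the cutoff with a genotype likelihood that accounts for depth and copy number, and validate it on simulated heterozygous diplotypes at 30×.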